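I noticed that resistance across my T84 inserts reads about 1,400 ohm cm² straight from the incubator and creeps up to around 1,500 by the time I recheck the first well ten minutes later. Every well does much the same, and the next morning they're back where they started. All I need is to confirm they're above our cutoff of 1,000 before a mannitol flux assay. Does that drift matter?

No, that drift doesn't matter for your purpose. Both readings are comfortably above 1,000 ohm cm², so go ahead with the mannitol assay.

The likely cause is cooling. Resistance rises as a plate drops from 37 °C towards room temperature, and a change of about 7% in ten minutes is unremarkable. Bicarbonate medium also loses CO2 on the bench, which can shift readings a little. A similar rise in every well that resets overnight is what you'd expect from healthy monolayers.

A few habits will keep the numbers comparable:

- Read at a consistent time after taking the plate out, one plate at a time. Your readings straight from the incubator are the best ones to record, since they're closest to assay temperature.
- If a well is ever borderline, recheck it on a 37 °C warming plate so that cooling doesn't nudge it over the cutoff.
- Subtract a blank insert before multiplying by membrane area, if you don't already.

For the flux itself, use prewarmed buffer and allow 20 to 30 minutes at 37 °C before adding mannitol, because changing solutions can briefly lower resistance. One more reading at the end will confirm that the barrier held throughout.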